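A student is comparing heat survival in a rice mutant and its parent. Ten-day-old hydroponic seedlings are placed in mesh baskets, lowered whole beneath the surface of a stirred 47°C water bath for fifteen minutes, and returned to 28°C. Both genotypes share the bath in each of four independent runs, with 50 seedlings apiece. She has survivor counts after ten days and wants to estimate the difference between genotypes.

Each count arises from n seedlings living or dying after a shared exposure, so survivors divided by n estimates survival probability. During days in hot air, that probability can also reflect shoots drying despite submerged roots, which calls for comparing two humidities. Here the shoots are underwater throughout the brief heating and cannot transpire, so the ordinary comparison holds.

For each run, calculate d as the mutant's surviving fraction minus the parent's. Pairing accounts for shared bath conditions. With four runs, report mean d ± 3.18 × SD(d)/√4 as an approximate 95% confidence interval.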